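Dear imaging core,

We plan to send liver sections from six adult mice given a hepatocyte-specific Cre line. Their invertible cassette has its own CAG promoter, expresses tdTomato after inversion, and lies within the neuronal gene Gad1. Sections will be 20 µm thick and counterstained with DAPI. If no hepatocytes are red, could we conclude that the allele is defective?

Not yet. You'd be judging one event through another that can fail separately, which makes working material look inactive. Bacteria rich in capsule can likewise form barely slimy colonies, probably because slime also requires shedding. Your reporter must be expressed from a gene that hepatocytes have little use for, so you might abandon a good line.

In flies, reporters inside Gad1 stay dark in cholinergic Mi1 neurons despite having their own promoter, probably through host-locus silencing. Whether yours does needs testing in each cell type. Cross it to a broadly expressed Cre and examine brain, where GABAergic neurons should glow. Test your liver Cre on a Rosa26 reporter, and check hepatocyte DNA by orientation-specific PCR.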